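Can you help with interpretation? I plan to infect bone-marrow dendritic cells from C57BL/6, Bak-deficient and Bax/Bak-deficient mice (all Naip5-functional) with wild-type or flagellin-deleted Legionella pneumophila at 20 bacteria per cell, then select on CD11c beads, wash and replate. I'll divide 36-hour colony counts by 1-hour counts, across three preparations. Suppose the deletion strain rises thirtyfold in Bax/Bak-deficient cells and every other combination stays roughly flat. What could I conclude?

Let's put the six combinations on the board and ask what else each ingredient does. Deleting flagellin bypasses Naip5, but could it boost growth by itself? We have that same strain staying flat in C57BL/6 and Bak-deficient cells, so the deletion alone cannot explain thirtyfold growth. It also removes motility and may reduce uptake, but dividing by the one-hour count accounts for that.

Next come the beads, washes and replating, which could stress cells and favour apoptosis-resistant ones. To explain our result, handling would have to eliminate nearly all the usable host cells in both comparison genotypes, which is unlikely with routine CD11c selection. The medium could carry leftover bacteria, but Legionella doesn't multiply appreciably in ordinary tissue-culture medium, so the rise requires host cells.

We can conclude that two barriers restrict Legionella in these dendritic cells, and either is sufficient. One depends on flagellin, consistent with Naip5 sensing, and still works without Bax and Bak. The other requires Bax or Bak, most likely through mitochondrial apoptosis, and works without flagellin. Bak loss alone is insufficient, but without a Bax-only knockout we cannot say whether the two are redundant or Bax does the work.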